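Dear colleague,

How could a tool aimed at the brain cause cancer in skin vessels? One mouse GFAP-CreER line, used to delete genes in glia, also acts in a few vessel-lining cells. With certain deletions, these produce tumors. Surveys using only the expected cell markers overlook them. A tool's reputation for selectivity depends on where people have looked.

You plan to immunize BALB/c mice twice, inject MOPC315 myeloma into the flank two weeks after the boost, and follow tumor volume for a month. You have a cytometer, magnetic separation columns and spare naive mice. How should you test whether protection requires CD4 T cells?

The customary choice, injecting anti-CD4, trusts one marker to single out one population. Such tools act on every bearer, including those nobody surveyed. Your antibody is like that mouse line, and your myeloma may be the vessel lining. MOPC315 reportedly expresses CD4, which probably explains why anti-CD4 can slow it, though the evidence is thin. That slowing could hide lost protection and make the T cells seem unnecessary.

Depleting antibodies can strike the tumor itself, whatever its ancestry. So first stain your stock, and tumor from untreated mice, with the depleting clone. If both are negative, deplete. Otherwise, give naive mice negatively selected T cells from vaccinated donors, with or without the CD4 subset, before challenge. Confirm that the complete transfer protects before interpreting the incomplete one.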